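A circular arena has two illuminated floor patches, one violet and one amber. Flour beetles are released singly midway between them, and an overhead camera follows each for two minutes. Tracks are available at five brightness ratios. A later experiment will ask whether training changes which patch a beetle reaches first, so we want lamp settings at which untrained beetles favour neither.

Consider how time on a patch accumulates. A fraction p of beetles enters and stays for a mean duration d. Ignoring switching, mean time per beetle is t = p × d. Equal times therefore require pA × dA = pB × dB. If every beetle chooses, pB = 1 − pA, so

pA = dB/(dA + dB).

Equal time thus implies even first choices only when stays are equal. If A holds beetles twice as long at the match, you have dimmed it until only a third go there first. Because the end of the trial cuts stays short, the match also depends on trial length.

It follows that calibration must use the experiment's own readout and window. Here, fit the fraction reaching violet first within two minutes against log intensity ratio, and solve for 0.5. Confirm with fresh beetles, requiring the confidence interval to lie within a preset margin.

This model is approximate, so also plot each patch's occupancy every second. Curves that separate and then cross reveal opposing biases. If entry and time balance at different ratios, change colours or compare trained beetles with measured controls.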